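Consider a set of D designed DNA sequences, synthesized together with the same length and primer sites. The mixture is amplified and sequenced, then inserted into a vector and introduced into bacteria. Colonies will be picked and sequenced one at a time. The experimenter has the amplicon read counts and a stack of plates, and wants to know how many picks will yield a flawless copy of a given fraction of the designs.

Start with how a colony arises. Design i makes up a fraction a_i of the amplicon. Its molecules must then be ligated, enter cells and grow. If w_i is its relative yield through those steps, its share of colonies is

p_i = a_i·w_i / Σ_j(a_j·w_j).

Simulating picks from amplicon counts assumes that all the yields are equal. Shared lengths and ends do not guarantee this, and inspecting the sequences is insufficient to predict the yields.

We must therefore measure p_i directly. Scrape representative plates containing far more colonies than will be picked, and sequence their plasmids with minimal amplification. Save other plates from that transformation. Independent transformants should also greatly outnumber picks.

Next, a pick gives a pure, readable clone with probability u, and that clone is flawless with probability q. Estimate both from individually sequenced pilot colonies. One pick thus recovers design i with probability u·p_i·q.

It fails with probability 1 − u·p_i·q, so N independent picks all fail with probability (1 − u·p_i·q)^N. Subtracting from one and averaging gives the expected recovered fraction:

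R(N) = (1/D) Σ_i [1 − (1 − u·p_i·q)^N].

Undetected designs contribute zero but remain in D.

Each term saturates as p_i rises, so gains for enriched designs cannot offset losses for depleted ones. This is why the amplicon forecast should be read as a best case. It can be too high by tens of percentage points, although the evidence is too sparse to supply a correction factor and some pools clone evenly.

For a very rare design, the term is approximately N·u·p_i·q. A design at one hundredth of its even share has at most about a 10% chance of recovery after 10D picks. An absent design has none.

Finally, choose the smallest N at which R(N) meets the target, and check progress in batches. If the curve flattens too low, reclone or resynthesize the missing designs.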